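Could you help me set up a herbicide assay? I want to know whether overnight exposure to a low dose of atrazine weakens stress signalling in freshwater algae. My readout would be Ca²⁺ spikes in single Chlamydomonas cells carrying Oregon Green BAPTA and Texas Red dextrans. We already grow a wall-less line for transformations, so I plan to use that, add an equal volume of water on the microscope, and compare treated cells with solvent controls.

Move the assay to a walled wild type, or your controls may have no response for atrazine to weaken. Losing the wall sounds as though it should sensitize cells, but expect few or no hypo-osmotic responders from such a line, against half or more with a wall. The order can reverse with salt, so performance in NaCl is no guide. The strain difference is unexplained and rests on few cells, so pilot both lines without herbicide.

You also need a stronger shock than an equal volume of water provides. Perfuse attached cells with 5 mM HEPES, pH 7.4, containing 1 mM KCl and about 300 µM free Ca²⁺, then change abruptly to deionized water with 50 µM CaCl₂.

Film at 3-5 frames per second and divide the lightly smoothed green/red ratio by its asymmetric least squares baseline. Score anything above 1.03 for two or more successive frames, since most spikes never reach 1.10. Check false positives in unshocked cells from both treatment groups, and begin dosing comparisons once the solvent controls respond reliably.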